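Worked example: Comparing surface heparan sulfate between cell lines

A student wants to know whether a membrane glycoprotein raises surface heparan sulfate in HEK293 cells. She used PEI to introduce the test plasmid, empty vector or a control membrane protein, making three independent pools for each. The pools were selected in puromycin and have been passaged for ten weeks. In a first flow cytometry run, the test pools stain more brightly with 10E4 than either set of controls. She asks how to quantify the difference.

Delivery can distort this comparison when cells are stained soon after transient transfection. PEI promotes internalization of heparan sulfate proteoglycans, and a protein that opposes the loss can seem to raise their level. These pools, however, last met PEI ten weeks ago. They have since divided and replaced their surface proteoglycans many times, so no acute depletion remains to be opposed. The ordinary comparison with empty vector is appropriate, and a second delivery reagent is unnecessary.

1. Seed all pools at equal density in the same medium, and grow them to similar confluence.
2. Detach them together with an EDTA-based buffer. Avoid trypsin, which cleaves proteoglycan core proteins.
3. Stain equal numbers of cells on ice with 10E4, followed by a fluorescent anti-mouse IgM antibody. Include a viability dye, and prepare an isotype control for each pool.
4. In separate aliquots, confirm that the test and control proteins reach the surface, using antibodies that do not bind heparan sulfate.
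5. Acquire all samples with the same instrument settings and gate on live single cells.
6. Subtract each pool's isotype median from its 10E4 median. Within each independently derived set, calculate R = test / empty vector, and calculate the same ratio for the control protein.
7. Average log(R) across the sets, calculate a t-based confidence interval, and convert back to a fold change. Average repeat stainings of a pool first, since the independently made pools are the replicates.
8. Compare the test protein with the control protein in the same way.

If the intervals for both test comparisons lie above one, the student can report that stable expression raises resting surface heparan sulfate as detected by 10E4. Whether this reflects synthesis, turnover or altered display of the epitope is a question for further experiments.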